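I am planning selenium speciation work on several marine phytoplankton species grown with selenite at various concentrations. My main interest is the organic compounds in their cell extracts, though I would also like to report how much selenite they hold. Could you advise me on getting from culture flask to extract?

Choose the wash first. Plain saline leaves more extract selenite than saline with phosphate, while organic selenium stays about the same. This is established for stationary-phase *Effrenium voratum* and non-calcifying *Gephyrocapsa huxleyi* at 100 µg Se/L, far above ocean concentrations. Test your other species and conditions as follows.

Split one culture into two sets of triplicate pellets. Wash one set three times in ice-cold 0.6 M NaCl, 2.38 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5, spinning at 3,800 × g for 10 minutes at 4 °C. Wash the other without phosphate, matching pH, osmolality, timing and extraction. Include a cell-free medium blank and express peaks per recovered cell.

This comparison cannot locate the selenite, and both washes may leave some outside the cells, so report both selenite values with their washes.

If organic peaks drop too, suspect leakage and leave phosphate out. If selenite does not change, stay with plain saline. If selenite alone falls, adopt phosphate for your organic selenium work.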